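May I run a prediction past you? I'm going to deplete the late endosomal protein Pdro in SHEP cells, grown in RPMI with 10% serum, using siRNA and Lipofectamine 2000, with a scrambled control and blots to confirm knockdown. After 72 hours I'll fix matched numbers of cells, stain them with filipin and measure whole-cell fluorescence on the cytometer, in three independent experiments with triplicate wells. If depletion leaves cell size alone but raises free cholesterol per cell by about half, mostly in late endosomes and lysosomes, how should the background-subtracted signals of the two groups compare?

Over the 72 hours, your cells will keep taking up LDL from the serum, so the depleted ones have a steady supply to sustain their endosomal cholesterol. Both groups also take up Lipofectamine, which can perturb endosomes, but that exposure is shared and begins three days before measurement.

Could they lose the difference during harvest? They will spend some minutes being detached, washed and spun before fixation. Clearing a lysosomal cholesterol load takes hours, plain buffer offers almost no acceptor for efflux, and movement between membranes would leave the whole-cell total unchanged. An ordinary prompt harvest should therefore preserve the excess.

Once the cells are fixed, the question is whether filipin reaches that excess. If it stained only the surface, you would miss most of the increase. However, filipin permeabilises membranes as it binds unesterified cholesterol, and it readily labels loaded late endosomes and lysosomes in formaldehyde-fixed cells without detergent. The large plasma membrane pool does not dilute your effect either, because your 50% already refers to the whole cell. Differences in staining between membranes could shift the ratio modestly, but are unlikely to hide a change this large.

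I would expect the depleted cells to give roughly 1.5 times the background-subtracted signal of the scrambled control. That assumes the usual paraformaldehyde fixation, filipin in excess and protected from light, and UV excitation at identical settings. With cell size unchanged, you can read the increase as more free cholesterol per cell, although showing where it sits would take microscopy.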